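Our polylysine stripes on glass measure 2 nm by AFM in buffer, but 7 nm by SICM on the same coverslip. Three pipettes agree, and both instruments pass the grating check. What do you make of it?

My best bet is that surface charge is inflating the SICM height. Polylysine is positive and glass is negative, so the pipette stops at a different distance above each, and feedback reads that as topography. Changing pipettes wouldn't remove this, and a uniformly charged grating wouldn't reveal it. AFM compression may also contribute.

1. Scan the same stripe at equal positive and negative bias. A changed or inverted step points to charge. Don't average the heights to get thickness, since strong charge of either sign tends to make a surface read low even after averaging.
2. Reduce the bias to about 50 mV, use at least 150 mM salt, and set a smaller current drop, around 0.5%. A charge artefact should shrink but may not vanish, and salt can also alter the layer.
3. If SICM stays at 7 nm, repeat AFM with a soft cantilever at 100 pN or less. Height increasing at lower force indicates compression.

Meanwhile, 2 nm is more plausible for adsorbed polylysine, so use low force AFM for thickness.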